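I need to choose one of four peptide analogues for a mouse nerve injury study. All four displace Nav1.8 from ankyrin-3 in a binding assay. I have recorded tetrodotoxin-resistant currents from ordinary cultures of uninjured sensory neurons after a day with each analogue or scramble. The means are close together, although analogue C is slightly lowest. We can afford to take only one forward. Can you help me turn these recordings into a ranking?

Sodium conductance depends measurably on ankyrin-3 binding in sensitized or injured neurons, but not in resting ones. Your current ordering is therefore probably noise, and a real decrease with C would raise concerns about toxicity or direct block.

Collect new data for the ranking. Pretreat sister cultures for 24 hours with each analogue or scramble at a matched, nontoxic concentration. Then give each coverslip 250 µM 8-Br-cAMP for 30 minutes at 37°C and record straight away, within the same brief window. Retain a few unstimulated coverslips per treatment.

Proceed only if stimulation increases conductance in the scramble group. Convert each cell's peak current density to conductance by dividing by Vtest − Vrev, then rank analogues by their culture-adjusted reduction from stimulated scramble. Use more than 16 × (SD/difference)² cells per group, because you have several comparisons, and treat unresolved differences as ties.

Advance an analogue that clearly lowers stimulated conductance while sparing resting cells. Support for this assay is still narrow, so confirm your choice in neurons from injured nerves first.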